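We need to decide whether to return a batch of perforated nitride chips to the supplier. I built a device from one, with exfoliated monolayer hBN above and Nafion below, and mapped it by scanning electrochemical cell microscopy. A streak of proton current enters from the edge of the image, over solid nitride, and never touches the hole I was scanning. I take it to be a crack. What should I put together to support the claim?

Intact nitride can show current when a wrinkle in the overlying hBN connects to a Nafion-backed hole. Protons cross the monolayer and move beneath the ridge, probably in water. Your streak could lead to a hole beyond the image.

Before complaining, image the finished device by atomic force microscopy, covering the surrounding holes, and superimpose the streak. If it tracks a ridge ending at one, it does not establish cracking. If there is no connection, pursue damage or leakage. Observations of this pathway remain few, so let the images guide your decision.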